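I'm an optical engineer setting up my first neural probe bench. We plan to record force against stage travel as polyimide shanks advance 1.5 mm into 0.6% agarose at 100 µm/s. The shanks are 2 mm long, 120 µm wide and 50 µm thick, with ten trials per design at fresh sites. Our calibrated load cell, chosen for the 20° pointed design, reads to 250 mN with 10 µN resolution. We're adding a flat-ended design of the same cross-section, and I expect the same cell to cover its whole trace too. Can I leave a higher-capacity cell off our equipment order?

The flat end should dimple the gel further before puncture and give a larger initial peak, so what matters is whether that peak could approach 250 mN. Your end face is 0.006 square millimeters, and 0.6% agarose has a modulus of roughly kilopascals to tens of kilopascals. Small punches can need pressures well above the modulus, but even a generous one megapascal gives only 6 mN.

Friction could put the maximum later in the trace. At full depth, the 340 µm perimeter gives about half a square millimeter of buried surface. An equally generous shear stress of 10 kPa adds about 5 mN, and that should be similar for both tips. At 100 µm/s, rate effects are very unlikely to close the remaining gap, and fresh sites keep earlier tracks from complicating things.

The shank also limits what it can transmit before entry. Taking about 3 GPa for polyimide, a 2 mm length clamped at the base and pinned at the gel buckles near 20 mN, or around 60 mN for a stiff grade. An unexpectedly resistant surface would therefore bend the probe well before saturating the cell. Driving the holder into the dish could overload it, but that is a matter of stage travel and applies equally to your pointed design.

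I expect peaks of a few millinewtons or less, and I am very confident that your existing cell will cover the whole flat-ended trace. You can leave the higher-capacity cell off the order.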